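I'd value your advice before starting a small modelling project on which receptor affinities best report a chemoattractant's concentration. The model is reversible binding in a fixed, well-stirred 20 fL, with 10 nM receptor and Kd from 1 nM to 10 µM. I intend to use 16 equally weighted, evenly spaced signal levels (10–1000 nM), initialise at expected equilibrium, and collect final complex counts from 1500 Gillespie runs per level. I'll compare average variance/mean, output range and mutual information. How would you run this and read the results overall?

I'll start with molecule numbers: 20 fL holds about 120 receptors and 120–12,000 ligands. Could depletion matter? At 10 nM signal and 1 nM Kd, it lowers occupancy from 91% to 73%, so I'd initialise from the quadratic binding solution, but it barely affects the intermediate affinities.

My other concern is that identical starting counts understate variance if runs end early. Ten relaxation times, each roughly 1/(kon × ligand + koff), removes that memory. Sampling bias in mutual information should be only around 0.01–0.02 bits, too small to change the picture.

Counts will be nearly binomial, so variance/mean is approximately one minus occupancy. It therefore favours tight receptors simply because they saturate. Range peaks near the geometric mean of the endpoints, whereas information rewards separating all the levels, and fourteen of your sixteen exceed 100 nM.

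I'd run it as planned, with log-spaced Kd values. I expect the lowest variance/mean at 1 nM, the widest range near 100 nM (about 100 complexes), and a broad information peak of roughly 2.2 bits, out of four, around 300–500 nM. I'd rank affinities by information, for this signal distribution, and use noise and range to explain the ranking.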